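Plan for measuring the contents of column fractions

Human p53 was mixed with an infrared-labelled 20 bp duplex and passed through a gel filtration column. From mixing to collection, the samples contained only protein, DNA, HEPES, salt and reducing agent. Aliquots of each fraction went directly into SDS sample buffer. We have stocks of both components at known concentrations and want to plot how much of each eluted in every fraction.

The natural approach is to run an SDS gel, measure protein at the monomer band and measure DNA at the fast-moving free probe band. That approach is correct for these samples.

It would be unsafe after mild glutaraldehyde fixation, when p53 can carry a short duplex through a cold SDS gel at the tetramer and higher positions. Counting only free probe would then miss some DNA. Our fractions never met a cross-linker, so SDS will dissociate the complexes and release the duplex. We will proceed as usual.

1. We will prepare dilution series of the protein and probe stocks in column buffer and add the same SDS sample buffer used for the fractions.
2. We will load equal volumes of each fraction on a 4–12% gel, together with the standards, a buffer blank, a sample of the column input and size markers.
3. We will stop the run while the free probe is still in the gel, using a probe-only trial lane beforehand to set the time.
4. We will scan the infrared signal without saturating it, subtract local background and integrate the free probe band in each lane.
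5. We will then stain for protein and integrate the p53 monomer band, which runs near the 50 kDa marker.
6. We will convert both signals to amounts using the standards on the same gel. Samples outside the linear range will be rerun at a suitable loading.
7. We will calculate the amount per fraction as the amount in the lane multiplied by the fraction volume, divided by the volume of original fraction loaded.
8. We will plot both amounts against elution volume and compare their totals with the input to assess recovery.

The probe band represents all the DNA in a fraction, whether or not it was bound on the column. Evidence of binding will come from DNA eluting with p53, earlier than it does in a probe-only column run.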